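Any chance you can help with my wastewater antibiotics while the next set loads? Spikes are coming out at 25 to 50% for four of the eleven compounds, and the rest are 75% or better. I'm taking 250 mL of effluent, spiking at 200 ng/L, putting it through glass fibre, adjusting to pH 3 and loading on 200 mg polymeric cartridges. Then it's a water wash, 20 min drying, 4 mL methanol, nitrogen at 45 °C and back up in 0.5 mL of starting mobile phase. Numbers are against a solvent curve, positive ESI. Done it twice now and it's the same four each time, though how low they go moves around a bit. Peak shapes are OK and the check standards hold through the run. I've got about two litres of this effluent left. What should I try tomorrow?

Tomorrow I'd separate ion suppression from extraction loss. Suppression is my first bet with effluent concentrated 500-fold and read against a solvent curve.

Run six 250 mL portions: one unspiked, one spiked before filtration, two spiked after filtration, and two spiked after filtration with 0.25 g disodium EDTA added before pH adjustment. Split the unspiked final extract and spike half at 100 ng/mL. Subtract the native levels, then compare:

1. If the spiked extract reads low against solvent, it's suppression. Dilute five- to tenfold and use labelled standards, or standard addition if you have none.

2. If EDTA helps, it's metal binding, which is especially likely if your four are tetracyclines or fluoroquinolones. Keep it in and use polypropylene tubes.

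3. If spiking before filtration is worse, they're sticking to the filter or solids. Try adding EDTA before filtering, or centrifuge instead.

4. If only the spiked extract reads well, suspect incomplete elution or evaporation loss. Keep the cartridges, elute with another 4 mL of methanol and analyse that separately. Evaporate at 35 °C, stopping short of dryness.

If the four include erythromycin or penicillins, acid degradation moves up the list, so use your last 500 mL for a spiked and unspiked pair at pH 7.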